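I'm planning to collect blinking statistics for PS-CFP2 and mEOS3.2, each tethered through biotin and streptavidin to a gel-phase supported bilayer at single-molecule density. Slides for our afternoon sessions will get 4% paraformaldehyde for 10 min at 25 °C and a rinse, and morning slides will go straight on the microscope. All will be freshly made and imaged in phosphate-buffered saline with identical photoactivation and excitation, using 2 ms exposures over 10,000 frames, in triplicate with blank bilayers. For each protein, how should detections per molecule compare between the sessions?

Detections per molecule depend on how long a fluorophore stays on, how often it returns from dark states and how soon it bleaches. Those rates are governed mainly by illumination, buffer and the chromophore's immediate surroundings. With fresh slides and matched imaging, time of day should contribute little, which leaves fixation as the difference worth weighing.

To change the counts substantially, paraformaldehyde would have to alter the chromophore pocket or how well you can follow a molecule. It reacts mainly with accessible groups such as surface lysines, whereas both chromophores are sheltered inside a rigid barrel, and the free fixative is rinsed away before imaging. The gel-phase bilayer already holds the molecules nearly still, so crosslinking adds little there. Any molecules rendered completely dark would reduce the number of spots without lowering the counts from the survivors.

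Although a modest shift is possible, I would expect each protein to give broadly similar detections per molecule in both sessions, with most molecules appearing a few times and a long tail of repeated blinkers.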